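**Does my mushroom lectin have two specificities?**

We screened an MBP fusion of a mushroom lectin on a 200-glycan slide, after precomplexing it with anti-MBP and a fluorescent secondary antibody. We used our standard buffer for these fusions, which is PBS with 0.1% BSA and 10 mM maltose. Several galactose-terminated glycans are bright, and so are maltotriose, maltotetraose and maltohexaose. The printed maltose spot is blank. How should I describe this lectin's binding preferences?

**Best answer**

Printed maltotriose and longer maltodextrins can hold MBP even in 10 mM maltose. That concentration is about 10,000 times maltose's Kd, but these ligands bind more tightly, and dense spots and antibody clustering probably add avidity. Your second specificity could therefore belong entirely to the tag.

Repeat the screen with 10 mM maltotriose replacing maltose. Its Kd is about 0.16 µM, against 1 µM for maltose, making it a roughly sixfold stronger competitor. Preincubate the complexes in that buffer for 15 minutes. After binding, wash twice with 0.01% Tween-20 in PBS and once with PBS, keeping 1 mM maltotriose in all three.

Support for these amounts is limited, especially for the washes, so run equimolar MBP alone with identical detection. Its maltodextrin signals should appear without maltotriose and disappear with it. Report only glycans that are positive in every replicate and negative in that blocked control.

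Maltotriose could also inhibit real α-glucan recognition, so excluding that specificity requires a different tag or a cleaved protein.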